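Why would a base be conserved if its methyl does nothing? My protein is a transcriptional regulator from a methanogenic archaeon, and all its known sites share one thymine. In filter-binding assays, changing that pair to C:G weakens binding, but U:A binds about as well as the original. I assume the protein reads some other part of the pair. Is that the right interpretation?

Filter-binding counts come from any complex that stays on the membrane, whatever its conformation. Your uracil DNA might be held in a distorted arrangement that makes up for the absent methyl. That explanation has little direct evidence behind it, but you can test it.

Your weakened C:G site is the ideal starting point. Put 5-methylcytosine there and see whether binding returns. Measure all four variants in replicate, then compare RT ln[Kd(C)/Kd(5-methyl-C)] with RT ln[Kd(U)/Kd(T)], allowing for error. Use your assay temperature; at 25 °C, RT is 0.59 kcal/mol.

Also digest singly end-labeled T, U and methyl-C duplexes, about 60 base pairs each, with DNase I. Compare them naked first and then saturated with regulator. If uracil changes the pattern only when protein is present, you have been comparing different complexes.

Recovered affinity with a normal methylcytosine footprint argues that the methyl matters, through either contact or DNA shape. Your interpretation becomes the likely one if methylation adds nothing, binding is still specific and the footprints all agree.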